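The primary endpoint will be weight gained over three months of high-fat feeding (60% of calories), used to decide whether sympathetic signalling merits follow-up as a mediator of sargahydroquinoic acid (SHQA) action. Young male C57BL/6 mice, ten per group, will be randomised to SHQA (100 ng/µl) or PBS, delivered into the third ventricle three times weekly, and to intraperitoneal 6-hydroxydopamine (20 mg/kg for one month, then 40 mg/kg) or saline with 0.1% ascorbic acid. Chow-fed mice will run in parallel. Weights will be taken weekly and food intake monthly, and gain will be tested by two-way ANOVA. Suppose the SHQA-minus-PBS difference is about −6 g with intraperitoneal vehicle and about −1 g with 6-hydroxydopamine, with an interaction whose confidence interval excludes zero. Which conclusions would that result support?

6-Hydroxydopamine enters noradrenergic terminals through their uptake transporter and destroys them. It crosses the adult blood–brain barrier poorly, so intraperitoneal dosing removes peripheral sympathetic input while largely sparing the central circuits that SHQA reaches from the ventricle.

Could the toxin shrink the SHQA difference simply by leaving no excess weight to lose? That would require denervated PBS mice to stay nearly as lean as chow-fed mice for three months. Dosing may briefly depress feeding, but sympathectomised mice should still fatten on a 60% fat diet, and reduced thermogenesis would tend to favour gain. The toxin is shared by both groups in that comparison, and their gain will be reported beside the chow values.

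We will therefore read the result as showing that central SHQA limits weight gain by about 6 g and that sympathectomy removes roughly 5 g of this effect. The interaction supports substantial dependence on intact peripheral sympathetic nerves, although it does not establish complete abolition or identify the responsible tissue. Sympathetic signalling would merit follow-up as a mediator.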